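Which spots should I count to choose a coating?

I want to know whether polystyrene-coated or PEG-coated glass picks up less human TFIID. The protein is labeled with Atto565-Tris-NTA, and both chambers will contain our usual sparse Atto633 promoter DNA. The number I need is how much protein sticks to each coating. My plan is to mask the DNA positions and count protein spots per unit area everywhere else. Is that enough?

A mapping dye sits exactly where its DNA does, so protein stuck to the dye looks like protein bound to the DNA. This matters when you score DNA binding, and your labels are the pair implicated: Atto633 appears to attract Atto565-Tris-NTA-labeled TFIID in an assay on polystyrene-coated glass. For a promoter binding measurement, you would put a restriction site in the labeled primer and cut the dye off between mapping and adding protein.

You are measuring sticking to the coating, however. Anything held by a tethered DNA or its dye falls inside the mask, and the spots outside it are the very quantity you want. Your plan is right, and it goes like this.

1. Prepare chambers with each coating, keeping the buffer and DNA density matched.
2. Image Atto633 in several fields per chamber and save the DNA coordinates.
3. Align the two color channels and mask each DNA position, allowing for spot width and alignment error. Use the same mask size throughout.
4. Image the protein channel before adding protein, so that fluorescent specks in either coating are not mistaken for TFIID.
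5. Add the same labeled TFIID preparation at the same concentration for the same time. If you wash before imaging, wash both chambers identically.
6. Image with matched illumination, exposure and spot detection settings.
7. Count spots outside the masks, subtract the count from the same area before protein was added, and divide by the unmasked area. Using the whole field as the denominator would flatter whichever chamber had more of its area masked.
8. Repeat with independently coated slides to see how much the preparations vary.

You need no digest for this comparison. Count away from the DNA as planned, and choose the coating with fewer TFIID spots per unit area.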